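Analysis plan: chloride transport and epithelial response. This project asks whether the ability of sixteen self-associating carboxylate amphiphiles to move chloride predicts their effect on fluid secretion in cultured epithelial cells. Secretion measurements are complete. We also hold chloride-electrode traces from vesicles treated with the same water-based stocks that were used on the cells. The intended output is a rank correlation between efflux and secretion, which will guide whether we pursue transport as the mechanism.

The correlation will wait until the efflux values have been checked for dependence on delivery. An amphiphile of this kind may transport when added from DMSO while showing nothing from plain water, so the existing traces cannot establish which compounds lack the ability.

Each compound, beginning with the apparent negatives, will be dissolved at 5 mM in neat DMSO and added straight to stirred vesicles. Dosing will begin at 10 mol%, or 100 µL per 5 mL of 1 mM lipid, and rise by volume as far as leakage in matched blanks permits.

Support for this default comes from one compound family, and experience elsewhere is mixed. Some members perform similarly from DMSO and 95:5 water/ethanol in a pH-gradient assay, a contrast that remains unexplained. We will therefore run representatives from all three solvents at one dose with one vesicle preparation.

Secretion will be correlated separately with blank-subtracted efflux from DMSO and from water, because the cells received aqueous stocks. Disagreement will qualify any mechanistic conclusion. Every value will carry its stock solvent and concentration.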